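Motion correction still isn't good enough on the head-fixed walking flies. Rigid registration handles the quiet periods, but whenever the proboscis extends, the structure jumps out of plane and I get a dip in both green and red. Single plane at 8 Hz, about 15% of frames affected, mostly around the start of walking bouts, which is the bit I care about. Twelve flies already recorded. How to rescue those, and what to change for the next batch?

A dip in both channels fits axial movement, and no 2D registration, rigid or otherwise, can recover a structure that has left the plane. You can probably salvage part of the existing data, but the real fix is to immobilise the proboscis.

For the twelve flies, register on red and apply those shifts to green. Flag frames where red intensity or correlation with the reference image falls outside its quiet-period range, say by three standard deviations, plus one frame either side. For mild dips, use the background-subtracted green to red ratio, or regress red out of green, provided the same structure is still visible. Treat big jumps as missing, and don't interpolate across walking onset, because that invents the time course you want to measure.

Then count how many onsets per fly survive. Bouts without proboscis extension are your best evidence, so check that the corrected bouts agree with them, bearing in mind that they may differ behaviourally. Plot red aligned to onset too. If your green response mirrors it, be suspicious. If few clean onsets remain, use these flies for sustained walking and get onset timing from the next batch.

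For that batch, fix the proboscis with a little wax or UV glue, keeping it clear of the legs. If the brain still pulses, cut muscle 16, and if the proboscis muscles still tug, cut those or remove the proboscis. Check that flies still walk well, and watch the red channel for a few minutes before committing to a recording.

If you have a piezo or tunable lens, take three to five planes a few microns apart, trading pixels for speed to stay near 8 volumes per second. That allows correction in z and is the better route if the proboscis must stay free. Otherwise, take a red z stack per fly to estimate each frame's depth. Run a few GFP flies through the same analysis to show how much onset artefact remains.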